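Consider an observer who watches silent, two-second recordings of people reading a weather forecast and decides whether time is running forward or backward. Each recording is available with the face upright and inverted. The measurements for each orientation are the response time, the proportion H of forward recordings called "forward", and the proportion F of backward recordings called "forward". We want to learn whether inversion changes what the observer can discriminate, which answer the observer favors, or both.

Assume unit-variance Gaussian evidence centered on ±d′/2, with threshold c. Writing z for the inverse cumulative normal, z(H) = d′/2 − c and z(F) = −d′/2 − c. Hence d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.

Suppose shuffling orientations makes uprightness itself suggest "forward", adding b to both upright means. Then b cancels from d′, but measured c falls by b. Any extra switching delay on inverted trials likewise mimics slower perception.

Therefore, hold orientation constant within blocks, counterbalance their order, and randomize direction. These mechanisms are unproven, so check by randomly assigning observers to either schedule.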